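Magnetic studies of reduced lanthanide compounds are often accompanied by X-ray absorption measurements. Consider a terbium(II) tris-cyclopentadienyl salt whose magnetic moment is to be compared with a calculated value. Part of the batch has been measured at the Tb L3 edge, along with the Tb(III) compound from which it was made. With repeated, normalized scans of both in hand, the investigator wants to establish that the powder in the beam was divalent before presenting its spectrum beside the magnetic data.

Judge the oxidation state from the second derivative of the rising edge. Trivalent complexes of this family have a faint shoulder, which appears in d²μ/dE² as a separate minimum about 2–3 eV below the main peak. Reduction to 4fⁿ5d¹ removes it. Peak position is a poor guide because a 5d electron lowers it by only 0.2–1 eV, leaving good material looking trivalent.

Record the salt, its precursor and a 1:1 blend identically, with a simultaneous calibration foil, under vacuum at 100 K or below in an unfocused beam. Differentiate on a common grid, applying throughout the least smoothing that makes the precursor's feature repeat between scans.

The blend should give a shallower minimum, demonstrating that partial oxidation would be visible. If both references show the feature and the salt does not, at similar noise, report the salt as predominantly Tb(II). Check that the feature does not develop in later scans, and that air exposure moves the peak up to the trivalent position.

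The conclusion is qualitative. Any purity figure used to correct a magnetic moment would require a series of blends.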